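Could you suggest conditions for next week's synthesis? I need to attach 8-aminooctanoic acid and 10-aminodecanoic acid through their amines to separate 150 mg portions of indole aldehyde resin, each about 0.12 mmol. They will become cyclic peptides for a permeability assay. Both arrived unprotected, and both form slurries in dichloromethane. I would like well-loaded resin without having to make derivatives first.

Above all, put 5 g of 3 Å molecular sieve beads in each tube. You will be working in 3:2 acetic acid/methanol, where trimethyl orthoformate looks like the natural water scavenger but delivers only around a third as much loading. That margin is not firmly established and may depend on chain length, so a small parallel tube is worthwhile if you want to confirm it.

Cover the sieves and resin with 5 mL of anhydrous methanol. Pour in 2.4 mmol of amino acid, fully dissolved in 7.5 mL of glacial acetic acid. At this excess it reacts despite protonation, so you need no derivative. Shake the tubes horizontally at 37 °C for 18 hours.

Next, pour the suspension away from the sieves and recover stragglers with the same liquid. Add 3.6 mmol of NaBH3CN in 2.5 mL of anhydrous methanol and stir another 18 hours at room temperature. Hydrogen and possibly HCN come off, so keep the tubes vented in the hood and handle all liquids as cyanide waste.

Finally, rinse away the dust with methanol, Fmoc-protect the amine, and measure each loading by piperidine release from a dried, weighed sample.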